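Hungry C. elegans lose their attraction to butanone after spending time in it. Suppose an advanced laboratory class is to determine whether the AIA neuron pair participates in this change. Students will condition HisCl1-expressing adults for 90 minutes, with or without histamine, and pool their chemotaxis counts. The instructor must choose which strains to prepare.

Prepare a gcy-28d::HisCl1 strain and a derivative in which the long ins-1 promoter drives sense and antisense HisCl1 RNA to suppress the channel in AIA. A strain expressing only in AIA looks simpler, but it can learn despite histamine and lead the class to reject the neuron mistakenly. The gcy-28d strain, which expresses in several neuron types, scarcely learns under the same treatment, while its derivative learns again. Have each bench condition the two side by side on histamine and judge AIA's participation from that recovery.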